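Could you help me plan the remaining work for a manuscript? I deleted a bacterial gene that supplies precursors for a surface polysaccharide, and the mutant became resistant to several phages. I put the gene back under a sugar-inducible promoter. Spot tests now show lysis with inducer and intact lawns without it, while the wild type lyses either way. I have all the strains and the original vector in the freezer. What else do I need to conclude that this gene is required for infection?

An inducing sugar can restore infection without the missing gene, even when no bypass is known and bulk polysaccharide stays low. Your wild type cannot reveal this, because it is already sensitive.

Titer every phage on wild type, empty-vector mutant and complemented mutant, each with and without inducer. Divide each titer by the wild-type titer on the same medium. Read the induced empty-vector mutant first. If it remains resistant, credit the gene. If it recovers partly, credit only the additional gain. If both mutant strains recover equally, switch to a non-sugar inducer.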